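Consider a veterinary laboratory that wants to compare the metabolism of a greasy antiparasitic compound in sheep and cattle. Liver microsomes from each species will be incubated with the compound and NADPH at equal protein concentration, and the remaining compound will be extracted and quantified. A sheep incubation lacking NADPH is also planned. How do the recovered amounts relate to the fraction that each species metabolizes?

Express everything as a percentage of the dose. Recovery with NADPH is 100 minus background loss minus metabolic depletion. Recovery without NADPH is 100 minus background loss. Subtracting the cattle reaction from the sheep control therefore gives:

Apparent cattle depletion = true cattle depletion + cattle background − sheep background.

The last two terms cancel only if they are equal, and matching protein does not ensure that. For tamoxifen in human liver versus hamster cell microsomes, they differ by tens of points, even in glass. The gap for this compound is unknown, so it could make up the whole answer or erase a real one.

Substituting a cattle control makes the expected backgrounds cancel:

Percent depleted = 100 × (cattle recovery without NADPH − cattle recovery with NADPH) / dose, with all three as amounts.

Laboratories use this design, though its advantage is reasoned and has not been measured side by side.

To justify sharing, incubate both preparations in triplicate without NADPH, using the assay's handling. Measure starting and final drug against the dose prepared in extraction solvent. Share only if the gap and scatter are both small beside the depletion sought. Otherwise, run a control for each species.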